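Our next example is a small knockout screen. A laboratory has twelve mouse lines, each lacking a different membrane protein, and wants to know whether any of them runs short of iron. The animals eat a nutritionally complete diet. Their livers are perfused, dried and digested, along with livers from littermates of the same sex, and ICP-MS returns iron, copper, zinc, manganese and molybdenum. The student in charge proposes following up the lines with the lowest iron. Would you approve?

Some of you are hesitating because you remember budding yeast. In nutrient-sufficient synthetic medium, a yeast mutant with broken high-affinity iron uptake can show normal iron and raised molybdenum. The evidence for that profile is a single screen, but it is a reason to select yeast strains for high Mo as well as low iron or copper.

Now look at whose cells we digested. Yeast has no need for molybdenum, which may be why it lets the level drift. Mice use it in enzymes such as sulfite oxidase and xanthine oxidase, so we have no grounds for borrowing the marker. And the liver is an iron store. When an animal absorbs too little, it draws that store down, and the concentration falls.

So approve the proposal. Express iron per gram of dry liver, compare each line with its matched littermates, and correct for making twelve comparisons. Follow up the low lines with hemoglobin and transferrin saturation, and then test absorption directly. Here the iron column answers the question the student is asking.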